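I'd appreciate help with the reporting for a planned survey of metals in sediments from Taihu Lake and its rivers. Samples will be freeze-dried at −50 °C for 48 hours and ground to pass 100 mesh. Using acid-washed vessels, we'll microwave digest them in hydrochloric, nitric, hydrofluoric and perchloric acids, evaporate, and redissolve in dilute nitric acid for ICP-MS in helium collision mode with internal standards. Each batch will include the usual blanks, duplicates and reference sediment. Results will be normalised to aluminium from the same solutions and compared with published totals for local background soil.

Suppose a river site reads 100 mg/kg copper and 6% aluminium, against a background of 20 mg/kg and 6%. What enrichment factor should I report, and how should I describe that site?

Let's put the ratio on the board. The enrichment factor is copper over aluminium in the sample, divided by the same ratio in the background. We have (100/6) divided by (20/6), so the question is whether anything could seriously distort those inputs.

We'll start with the measurement. Under-recovered aluminium would inflate the factor, whether it stayed in silicates or precipitated as fluoride. But hydrofluoric acid opens the silicates, and evaporation with perchloric acid drives off fluoride, giving a near-total digest that suits comparison with published totals. To explain away the enrichment, the true aluminium would have to be 30%, more than even pure kaolinite contains. On the copper side, we'd need a spurious 80 mg/kg. Helium mode suppresses polyatomic interferences such as sodium-argon on copper-63, and the blanks and reference sediment would expose digestion or instrument errors anywhere near that size. Copper isn't volatile under these conditions either. With acceptable reference recoveries, we'd expect errors of roughly 10%, which matter only at a category boundary.

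Next we ask whether soil is a fair baseline for river sediment. Rivers sort particles, and fine, clay-rich material naturally holds more copper. That is what aluminium normalisation largely corrects for, and the matching 6% values give no sign of a big difference in clay content. Organic matter or local geology could contribute something, but a fivefold natural excess over a local background is unlikely.

So we report a copper enrichment factor of 5.0, normalised to aluminium and relative to local background soil, with copper about 80 mg/kg above that background. On the common scale, where 2 to 5 is moderate and 5 to 20 is significant, the site sits right at the boundary. We can describe it as clearly enriched in copper, at the threshold of significant enrichment, and probably affected by human inputs. The factor alone doesn't identify the source or establish toxicity.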